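Plates spread with a mouse's droppings can stay blank for weeks while the strain being sought still lives in its intestine. Nobody knows why, though shedding may be intermittent. The plate reports only bacteria that both persist and come out.

I've also been reading about mouse appetite neurons. Stimulating an engineered Gs-coupled receptor there makes mice eat for days, yet the standard activity marker, c-fos, inexplicably stays flat. The biology differs, but in both cases something real lacks the outward sign chosen for it.

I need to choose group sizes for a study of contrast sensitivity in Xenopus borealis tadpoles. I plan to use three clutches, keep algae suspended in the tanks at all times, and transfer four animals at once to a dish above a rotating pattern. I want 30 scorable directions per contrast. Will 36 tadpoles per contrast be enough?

My arithmetic assumes that nearly every subject supplies the outward sign. Where that sign can fail independently, positives vanish from the tally. Vision is my persistence or receptor activity, and swimming is my shedding or c-fos. In X. laevis, satiety probably keeps many tadpoles still. If half of mine rested, I'd have only 18 directions, or would underestimate sensitivity by calling the rest failures.

The mouse problems call for different measurements, whereas mine may yield to preparation. X. laevis should go without food for about 24 hours before pattern following, despite needing food for avoidance training. That is bench experience, and may not transfer to my species. I'll compare fed siblings with ones held for 24 hours in clean medium, checking health and the fraction scorable. If fasting helps without harm, every group gets it. Then I'll divide 30 by the scorable fraction to set my group size.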